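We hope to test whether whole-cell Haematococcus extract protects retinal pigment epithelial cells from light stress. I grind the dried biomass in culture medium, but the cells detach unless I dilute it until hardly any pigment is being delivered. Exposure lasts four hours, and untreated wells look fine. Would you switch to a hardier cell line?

Keep your cells for now, and wash the algae before grinding. Much of the damage may come from soluble residues, perhaps cultivation salts, though their identity is uncertain. Swirl the biomass into isotonic medium at 10% w/v, centrifuge just enough to pellet it, and repeat with fresh medium. Refill to the initial volume and homogenise cold. Run four-hour dilution series of this extract, your old one and the reserved washes. Verify that pigment and protein stayed with the biomass, then work below the new threshold, which could be far higher.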